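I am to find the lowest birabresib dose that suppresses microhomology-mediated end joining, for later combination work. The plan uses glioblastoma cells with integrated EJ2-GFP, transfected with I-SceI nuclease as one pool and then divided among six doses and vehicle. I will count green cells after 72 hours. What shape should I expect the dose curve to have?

Uneven transfection is the obvious worry, but every well comes from one pool. I am less comfortable that my measuring device sits inside the cells I am dosing. Whenever a treatment can reach the steps that generate a signal, the curve blends its effect on those steps with its effect on the process. Enzymologists meet this with indomethacin, which dims the NADPH fluorescence used to follow a slow enzyme, so that apparent activity stops tracking inhibition.

My equivalent of NADPH is GFP, although I couldn't deduce the direction from that. It happens that birabresib makes this line fluoresce without any nuclease, and the mechanism is unsettled. Green cells gained that way could replace those lost through inhibited repair. So I expect a curve that is too shallow, possibly flat, and I might choose an excessive dose or abandon the drug. I can't predict how background varies with dose.

I will therefore give every dose, and vehicle, a matching 72-hour well without I-SceI, and read those first. If background climbs appreciably against the nuclease-induced signal, I'll mark the curve as confounded and rebuild it with pre-cut, non-replicating plasmids. That means two hours of pretreatment, a reading at 24 hours, and a cell cycle check. At each dose I'll normalise to a transfection marker and express the cut plasmid's signal as a percentage of the intact plasmid's.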